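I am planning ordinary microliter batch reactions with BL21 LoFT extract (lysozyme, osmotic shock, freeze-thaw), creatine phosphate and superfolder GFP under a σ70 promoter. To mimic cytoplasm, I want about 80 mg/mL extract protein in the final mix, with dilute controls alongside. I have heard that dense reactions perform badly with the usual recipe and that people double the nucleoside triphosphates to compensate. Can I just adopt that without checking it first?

Best answer: Yes. Those are the very conditions in which doubling works, so you can skip the titration.

The NTP optimum goes up as the extract gets more concentrated. Leave the recipe alone at 80 mg/mL and you lose around four fifths of the yield you would get from dilute extract. Doubling the NTPs gives you about three times as much GFP as that unadjusted reaction, and a triple dose buys nothing extra. The leading explanation is that all that extract uses up nucleotides too quickly to keep energy regeneration going.

Don't expect to outproduce your controls, because even a tuned batch reaction does little or no better than a dilute one. Don't put the extra NTPs in a shared master mix either, as they inhibit dilute reactions. You would need to titrate if you later moved to glucose or another energy source.

For this experiment, use 2.0 mM each of ATP and GTP and 1.34 mM each of CTP and UTP in the dense tubes, and half those amounts in the controls.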